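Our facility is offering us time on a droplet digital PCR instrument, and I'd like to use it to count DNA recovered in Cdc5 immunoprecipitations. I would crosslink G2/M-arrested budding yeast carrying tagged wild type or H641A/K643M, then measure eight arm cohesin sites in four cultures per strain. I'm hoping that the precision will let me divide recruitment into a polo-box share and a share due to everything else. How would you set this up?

I would change the mutant first. H641A/K643M removes the polo-box's phosphate pincer but is only a partial loss of function. It leaves around 50–70% of cohesin-site ChIP signal, even though docking on Scc1 is responsible for almost all recruitment. Digital PCR would count that DNA accurately, and you would assign it to the wrong share.

1. **Use a triple mutant.** Either W517F/V518A/L530A or W517F/H641A/K643M brings these sites close to background. Continued binding through Trp517 and its neighbours is the best guess for what the pincer mutant retains, with structural damage in the triples as the runner-up explanation for the gap.

2. **Arrange a shut-off.** W517F/V518A/L530A cannot sustain a culture alone. You can express it, tagged, from the CDC5 promoter and make the endogenous gene galactose-dependent. Synchronize with 2 µM α-factor for 3 hours, repress for 30 minutes in YPD plus α-factor, and release into YPD plus 80 µg/ml benomyl for 2–3 hours.

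3. **Match the controls.** Take tagged wild type and an untagged strain through the same schedule. Compare soluble Cdc5 by Western blot, which checks abundance but does not certify folding.

4. **Count input and immunoprecipitated DNA.** Dilute enough to leave negative droplets, correct for dilution and input fraction, and calculate recovery as IP copies divided by input copies. For each site, the fraction lost is (wild-type recovery − mutant recovery)/(wild-type recovery − untagged recovery). Estimate uncertainty across your four cultures. Don't use a subtelomere as a blank, because W517F/V518A/L530A remains detectable there.

5. **Repeat the measurement with altered Scc1.** S183A/S194A/S195A/S219A/S220A displaces wild-type Cdc5, giving you evidence that does not rely on a mutant kinase. A Cdk-site mutant won't serve, as it recruits normally. Verify by Scc1 ChIP that the five-alanine protein still occupies your eight sites.

Book the instrument once those strains are ready, and calculate the polo-box share from the triple mutant, with the Scc1 mutant as confirmation.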